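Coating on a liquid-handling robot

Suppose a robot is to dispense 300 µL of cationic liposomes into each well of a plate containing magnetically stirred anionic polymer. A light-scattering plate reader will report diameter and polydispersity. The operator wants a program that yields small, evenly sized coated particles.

Include fast dispensing when choosing the program. In bench-scale Eudragit S100 coating, rapid addition reduces size and polydispersity, while slow rates resemble one another and conceal the benefit. To check this in wells, coat one batch in triplicate at 10 µL/s, at 250 µL/s and in one quick shot, always into vigorously stirred excess polymer. Compare both readings with uncoated values. For lingering aggregation, vary polymer concentration in both directions, as too little causes clumping and more is not reliably better. Program 250 µL/s by default, and disregard speed only if neither fast option helps.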